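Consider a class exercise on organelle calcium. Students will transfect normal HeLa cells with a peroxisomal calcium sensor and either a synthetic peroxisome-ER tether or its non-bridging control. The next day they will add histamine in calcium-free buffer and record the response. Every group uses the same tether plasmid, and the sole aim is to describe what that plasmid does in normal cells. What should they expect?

They may see a larger calcium rise with the tether, because ER tethering supports peroxisomal uptake after ER release. Some constructs give this increase inconsistently, so independent transfections are needed.

Interpretation gets harder when linkers are compared to test spacing, since a new linker can also change targeting and peroxisome position, or when a tether is claimed to replace native ACBD5. This exercise asks only what one construct does in normal cells, so it needs neither matching of variants nor depletion. Compare tether with control as planned, and report baseline and rise separately as effects of that construct.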